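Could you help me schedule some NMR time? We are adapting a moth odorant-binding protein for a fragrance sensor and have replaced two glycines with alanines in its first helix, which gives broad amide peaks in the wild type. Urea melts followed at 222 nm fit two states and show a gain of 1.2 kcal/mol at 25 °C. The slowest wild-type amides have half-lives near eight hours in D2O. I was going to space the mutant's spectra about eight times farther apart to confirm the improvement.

Keep the same spacing for both proteins, because the mutant's core half-life may still be close to eight hours. Those broad peaks suggest that you stabilized a mobile helix. CD sees it, whereas the slowest amides wait for the core to open. Overlapping transitions can pass for two-state unfolding, making your predicted slowing a likely upper limit.

Start each run with rapid one-dimensional spectra to catch first-helix amides, where I would expect the larger effects. Collect two-dimensional spectra densely from 2 to 24 hours, aiming for 5% rate precision. Add points around three and seven days in case the core really is much slower. Match pH and temperature to the melts, and repeat at a lower concentration to check for association.

Divide each intrinsic rate by the observed rate to obtain a protection factor, PF. In the EX2 limit, RT ln(PF_mutant/PF_wild-type) for the best-protected amides gives the global gain.

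Precedent is sparse, so test my explanation if that gain is small. Look for sharper first-helix peaks, more helical chemical shifts, and slower proteolysis.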